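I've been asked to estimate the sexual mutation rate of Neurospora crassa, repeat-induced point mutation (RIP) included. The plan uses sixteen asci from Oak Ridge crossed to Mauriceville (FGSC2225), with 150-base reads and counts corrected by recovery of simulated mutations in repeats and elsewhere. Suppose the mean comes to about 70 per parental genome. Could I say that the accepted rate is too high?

My first thought is mutations missed in repetitive DNA, but the recovery correction covers that. What I haven't justified is calling both parents normal merely because everyone uses them.

Long service only shows that a stock does its usual job. It may be broken elsewhere, and I'd read the breakage as my result. I remember a fly expression line whose insertion disables its host gene, so that an expected class of offspring vanishes from certain crosses. My equivalent is the mapping partner. One ordinary genome averaged with one nearly inactive genome would give a half-sized rate describing neither.

That fits what is known. Mauriceville is largely RIP-deficient, probably from its rid mutation, and a proficient partner doesn't restore it. About 5 mutations there and about 135 opposite would average 70, so I'd have no case for revision. I'll assign mutations to parents by flanking polymorphisms and look for clustered C-to-T or G-to-A changes in each genome's repeats. Mauriceville gets its own line in the report, and only proficient genomes, from several crosses, go into the typical rate.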